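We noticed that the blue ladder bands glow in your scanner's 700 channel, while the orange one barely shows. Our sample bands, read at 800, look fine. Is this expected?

Yes, that's expected, and nothing is wrong with your ladder or the scanner. The blue dyes on prestained markers absorb red light and fluoresce in the near infrared, so they show up well at 700. The orange dye absorbs at shorter wavelengths and is barely excited by that channel. Your sample bands are read separately at 800, so you can go ahead and quantify them.

A few things make the ladder easier to work with:

1. To size your bands, overlay the 700 and 800 images. The orange band will be a faint line or a gap, which makes a handy landmark. It is around 70 kDa in many ladders, but check the chart for yours so that you don't miscount its neighbours.
2. If the blue bands are glaring, load 1 to 2 µL of ladder next time instead of the usual 5 µL. Diluting it in sample buffer to match your sample volume helps the lanes run evenly.
3. If a little ladder signal appears at 800, leave an empty lane beside it and keep your background boxes away from it. Quantify from the original 800 data, checking that none of your bands is saturated.
4. If you want the orange position recorded, photograph the membrane or mark its edge with pencil. Avoid pen, since many inks fluoresce strongly and spread during washes.

The ladder's brightness only really matters if you later add a second target or a loading control at 700. In that case, use the smaller ladder volume and keep your weaker target at 800, where membrane background is lower. It also helps to run off or trim the dye front, because bromophenol blue glows at 700 too.

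For a figure with every marker visible, an all-blue ladder is the simplest swap, and one sold for two-colour near infrared imaging will also give you markers at 800. Otherwise, carry on with the one you have.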